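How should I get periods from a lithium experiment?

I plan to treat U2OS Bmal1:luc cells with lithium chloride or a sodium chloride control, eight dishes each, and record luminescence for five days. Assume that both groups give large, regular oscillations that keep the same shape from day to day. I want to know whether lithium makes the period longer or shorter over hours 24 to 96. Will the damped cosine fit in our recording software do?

Best answer: Yes, it will. Choose the fit, the de-trending and the time window before you see the data, and apply them to every dish alike.

You would need more if you were trying to get a period out of three cycles of a weak rhythm. In that situation the apparent direction can depend on what you measure, with troughs indicating a shorter period and falling mean-crossings a longer one. This is known for Bmal1:luc in MCF7 cells given 50 μM nobiletin. Traces like those call for a rhythmicity test and a comparison of the cosine fit with peaks, troughs and both kinds of crossing, with no direction claimed if significant effects conflict.

Your question specifies large oscillations with a stable shape in both groups, which is typical of U2OS reporters. A single fit describes their timing well enough.

So fit one damped cosine per dish over hours 24 to 96, subtract the control mean period from the lithium mean, and report that difference with its confidence interval.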